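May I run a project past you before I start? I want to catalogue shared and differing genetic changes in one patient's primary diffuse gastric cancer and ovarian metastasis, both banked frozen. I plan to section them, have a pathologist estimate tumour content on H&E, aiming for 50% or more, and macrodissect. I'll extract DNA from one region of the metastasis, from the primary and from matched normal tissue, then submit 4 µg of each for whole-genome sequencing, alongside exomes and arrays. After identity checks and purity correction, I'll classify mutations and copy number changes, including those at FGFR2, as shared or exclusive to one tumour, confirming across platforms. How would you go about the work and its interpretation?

Let's start with what could make a shared change look exclusive. Diffuse gastric cancer mixes with stroma, as do its ovarian deposits, so purity matters. At 50% purity, a clonal heterozygous mutation gives roughly 25% of reads, or 15 at 60-fold depth. Even half that purity leaves it detectable, so our dissection and correction should cope.

Could one region miss an FGFR2-amplified population? It could, but amplification is conspicuous. Forty copies in just 10% of tumour cells, at 50% purity, would roughly double local coverage. We would miss only rare or spatially separate cells, and an amplification that founded and drove the metastasis should generally be widespread. That limits our wording without undermining the catalogue.

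So we can proceed as planned. We'd check histology on flanking sections, confirm identity, estimate purity and ploidy from the sequence, and call both tumours against normal. We'd then inspect every apparently exclusive variant in the other tumour's reads, and compare amplification breakpoints. We should expect shared early drivers plus private changes on each branch. If FGFR2 amplification appears only in the primary across platforms, we'd read that as real divergence between the sampled tumours, with FISH on further blocks optional for a whole-lesion claim.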